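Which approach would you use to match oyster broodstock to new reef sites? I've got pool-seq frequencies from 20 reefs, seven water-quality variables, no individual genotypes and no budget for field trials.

I'd use geometric genomic offset from LFMM, which can be fitted to population allele frequencies. For each new site, calculate the offset from all 20 source reefs and shortlist those with the lowest values.

Keep SNPs with at least 20 to 30 reads per pool and minor allele frequency above 0.05, dropping unusually deep sites that may be paralogs. Choose K from a PCA of the frequencies, probably 1 to 3, and use all SNPs, thinned so that large inversions don't dominate.

With 20 reefs, fitting seven correlated predictors jointly gives noisy effects. If yours include the likely drivers, such as salinity, temperature and oxygen extremes, fit one LFMM per standardized variable and bind the effects into a SNPs-by-variables matrix B. The offset is `mean((B %*% d)^2)`, where d holds the source-to-site differences on that scale. Separate fitting is unproven on real data, so compare its rankings with a joint fit on two or three environmental PCs, and prefer the PCs if your variables are mostly proxies.

RDA on those PCs is a good cross-check and gives a plot that managers can read. Gradient forest is better for threshold responses, but 20 reefs is thin for it. If rankings change substantially when you drop one reef at a time, fall back on plain environmental matching, and be cautious about sites outside your sampled range.

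Without trials, the rankings remain unvalidated, so I'd mix the best three or so sources per site, with at least 50 parents overall and balanced contributions. Check disease status and transfer rules first, as they may eliminate sources. Save tissue from the parents, so that genotyping survivors later can turn the planting itself into a trial.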